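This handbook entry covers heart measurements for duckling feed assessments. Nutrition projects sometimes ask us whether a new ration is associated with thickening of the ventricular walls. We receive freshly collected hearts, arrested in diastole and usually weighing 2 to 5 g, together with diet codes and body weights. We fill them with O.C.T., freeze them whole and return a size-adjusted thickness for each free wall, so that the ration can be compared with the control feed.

1. Record heart mass, M, in grams, and work out 0.175 × M^1.05. This predicts stroke volume in millilitres and keeps the fill proportionate as ducklings grow.

2. **Inject only half the predicted volume into each ventricle.** A 5 g heart takes about 0.47 mL per side. Pull any extra back into the syringe. Refilling to end-diastolic size seems natural but delivers about three times too much, and even a single stroke volume can break the right wall during freezing. The medium is thought to expand while the wall loses flexibility, so appearance at injection is no guide. A clear cavity outline is sufficient.

3. Freeze and section a few surplus hearts before any project specimens. The half fill has limited support and cannot be assumed to transfer to ducklings. Reduce it if you see right wall fissures or escaped O.C.T. Where cavities have collapsed, look for leakage before increasing it. Repeat this check whenever species, size range or freezing method changes.

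4. Hold the chosen fraction constant across diets, because unequal stretching could imitate a feed effect.

5. Line up the long axis before freezing. An angled cut can make a normal wall appear thickened.

6. Advance transversely by 500 micrometres at a time, taking calibrated pictures on the specimen holder to avoid distortion from handling slices.

7. Use the two consecutive sections nearest the apex that retain the muscular right atrioventricular valve, so that all hearts are read at one level. In both, average ten well-spaced readings per free wall. Reject torn specimens, whose shape is unreliable.

8. Divide each mean by 2 × √(A/π), where A is the whole section's area, to allow for differences in heart size. Label the result as a standardized index, because the preparation need not reproduce thickness in life.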